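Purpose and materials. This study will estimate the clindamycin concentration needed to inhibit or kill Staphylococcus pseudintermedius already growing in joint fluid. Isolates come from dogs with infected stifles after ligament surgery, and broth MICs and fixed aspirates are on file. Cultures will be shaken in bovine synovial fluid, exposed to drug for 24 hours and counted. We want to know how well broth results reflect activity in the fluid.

Dosing will be triggered by aggregate size. A single fixed time could catch isolates at different stages of clumping and confuse size effects with differences in susceptibility.

Whole aspirates will be inspected for clumps, then stained with SYTO 9 for confocal measurement of each aggregate's widest span. These measurements will set the microscopic target.

For reference, S. aureus yields 5–30 µm aggregates after some 6 hours and visible clumps after some 9. Those times are inconsistent across laboratories and may not transfer between species. Each isolate and fluid lot will therefore be imaged hourly in the final plates (10^5 CFU/ml, 37°C, 200 rpm).

One arm will receive drug when most cells are in target-sized aggregates without visible clumps, and another when clumps appear. Poor killing will not be a readiness criterion. Isolates that never aggregate will be reported separately.

Log kill will equal log10(count at dosing/count at 24 hours), with both samples dispersed by sonication and proteinase K. Each arm will be compared with broth at a matched load, and general conclusions will require both arms.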